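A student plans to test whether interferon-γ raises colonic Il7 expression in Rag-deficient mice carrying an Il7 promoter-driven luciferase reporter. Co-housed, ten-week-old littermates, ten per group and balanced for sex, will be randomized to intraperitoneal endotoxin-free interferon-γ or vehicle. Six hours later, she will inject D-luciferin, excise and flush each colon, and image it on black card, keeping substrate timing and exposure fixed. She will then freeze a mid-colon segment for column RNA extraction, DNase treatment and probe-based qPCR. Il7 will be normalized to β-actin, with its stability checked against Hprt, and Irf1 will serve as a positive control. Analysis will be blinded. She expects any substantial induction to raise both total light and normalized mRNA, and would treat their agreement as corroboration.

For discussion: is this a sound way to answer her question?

Her two readouts begin with the same regulatory event but reach the detector by different routes. Light requires reporter transcription, translation, luciferin delivery, ATP and oxygen, whereas qPCR counts surviving endogenous transcripts. The useful question is whether interferon-γ could push both upward without raising Il7 expression.

On the imaging side, interferon might alter perfusion or permeability and so change how much luciferin reaches the colon. Excised tissue also gradually loses substrate and ATP. Fixed timing makes that decay comparable between groups, flushing removes absorbing contents, and black card limits reflected light. Some treatment effect on delivery remains possible, but it would not raise Il7 mRNA, so it is unlikely to produce false agreement.

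On the RNA side, the segment waits through imaging before freezing, but a short, equal delay should cost little. Residual luciferin should wash away during column purification, and DNase deals with genomic DNA. A fall in β-actin could mimic induction, which is why the Hprt comparison is useful. Irf1 shows whether the injected cytokine actually reached the colon and signaled. Rag-deficient mice retain interferon-γ receptors and the epithelial and stromal cells that make IL-7, and six hours leaves little time for those populations to change size. Endotoxin-free protein and co-housed littermates limit microbial explanations.

The measurements could still diverge, because light covers the whole colon while RNA samples its middle, and luciferase protein lags behind transcription. However, six hours is reasonable for a direct interferon response to appear in both, and she only expects agreement for a substantial induction. A regional or brief response could be missed, which limits a negative result without undermining a positive one. Neither readout measures secreted IL-7, but her question concerns expression.

I am fairly confident that the design is sound, and she should go ahead as planned. The main technical risks differ between the two assays, so a rise in both would be reasonable corroboration.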